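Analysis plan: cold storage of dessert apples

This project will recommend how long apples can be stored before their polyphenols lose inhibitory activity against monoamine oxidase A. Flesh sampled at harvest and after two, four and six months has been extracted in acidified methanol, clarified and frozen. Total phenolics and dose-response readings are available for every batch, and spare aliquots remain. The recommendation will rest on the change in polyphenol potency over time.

The primary endpoint will be the IC50 of protein-depleted polyphenol pools. Crude values are unsuitable because these extracts retain thaumatin-like protein, whose isolated fraction inhibits the same enzyme. Any change in that protein during storage could mimic or conceal a change in polyphenol potency.

Every batch will be screened by reducing 15% SDS-PAGE, at 20–35 mg flesh equivalents, for the expected Coomassie band near 33 kDa. Existing support is limited to one cultivar in vitro, so we will assume no fixed protein content.

Aliquots will undergo native Superdex 75 filtration. We will retain protein at about 0.6 column volumes and continue through the polyphenol peaks at about 0.9 and 1.3. A final pool, released with 1 mL of 1 M NaOH, will be neutralised at once.

Pools must lack the band before their gallic acid equivalents are remeasured. All fractions and their parent extracts will be assayed against buffer-matched blanks.

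We will model each pool's log IC50 against storage time and report protein potency separately. No arithmetic correction will replace separation, since effects may not add.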